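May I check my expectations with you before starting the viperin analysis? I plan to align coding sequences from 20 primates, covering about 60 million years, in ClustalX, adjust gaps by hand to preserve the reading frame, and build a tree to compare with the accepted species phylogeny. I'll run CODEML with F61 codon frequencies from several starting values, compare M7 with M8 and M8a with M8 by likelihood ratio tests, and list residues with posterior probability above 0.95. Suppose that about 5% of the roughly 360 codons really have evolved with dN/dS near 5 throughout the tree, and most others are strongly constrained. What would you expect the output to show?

I start with how much signal there would be. Five percent gives about 18 selected codons. If the tree totals roughly 0.5 synonymous substitutions per synonymous site, each should accumulate around five amino acid changes, against none or one at most constrained sites. That is a strong contrast.

I do wonder whether F61 could distort the rates, since it estimates many codon frequencies from one short gene. But it would need a severalfold error to pull dN/dS from five to one, and I would expect only a modest shift. The null and alternative models also share those frequencies. Rerunning with F3x4 might move borderline residues, but is unlikely to change the verdict. Misalignment could create false sites, though primate sequences this close should align cleanly outside a few gapped stretches.

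I would expect a tree largely matching the species phylogeny, convergence across starting values, and M8 significantly beating both M7 and M8a. The selected class should contain a few percent of codons, with dN/dS very roughly between three and seven. Probably only a handful to about ten residues will exceed 0.95, mostly true positives, because the other selected sites will have changed too few times to be identified individually.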